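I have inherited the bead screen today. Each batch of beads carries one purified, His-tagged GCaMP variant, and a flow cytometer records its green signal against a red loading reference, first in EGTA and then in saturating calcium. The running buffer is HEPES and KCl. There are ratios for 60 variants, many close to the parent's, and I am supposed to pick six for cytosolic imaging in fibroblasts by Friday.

Most people would sort by ratio and take the top six, and I nearly did. But every denominator was recorded without magnesium, and fibroblast cytosol will supply around 0.5–1 mM. Millimolar Mg²⁺ can lift a GCaMP's calcium-free signal severalfold while the saturated signal stays put. My red reference only corrects loading. Dividing by the parent will not help either, since one mutation can transform magnesium sensitivity. The best sensor could be halfway down my spreadsheet.

I therefore need all 60 again, split four ways: EGTA and saturating calcium, each with and without 1 mM free Mg²⁺, at cytosolic pH and allowing for chelation. After subtracting blank beads and correcting for loading, I will rank by saturated over calcium-free fluorescence with magnesium. Dividing the EGTA signal with magnesium by that without will show which baselines rise.

I will recheck the leaders at 0.5 and 2 mM and inspect their saturated brightness. This behavior is documented for only a few GCaMPs, so fibroblasts given ionomycin and a physiological agonist get the final say.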